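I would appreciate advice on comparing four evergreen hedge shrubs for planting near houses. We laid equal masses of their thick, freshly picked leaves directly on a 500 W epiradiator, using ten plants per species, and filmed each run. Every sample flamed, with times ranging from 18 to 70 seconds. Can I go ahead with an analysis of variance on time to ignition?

Yes, you can. Direct contact spoils a comparison when fine fuels, such as thin grass blades, ignite as fast as they are placed. Those need gentler heating on a raised mesh. Your quickest sample took 18 seconds, far longer than placement, so the disc has given you usable delays and nothing needs repeating.

Run the analysis with plants as replicates, inspect the residuals, and take logarithms if the spread grows with the mean. Report species differences with confidence intervals, describing them as fresh-leaf results, since whole hedges may burn differently.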